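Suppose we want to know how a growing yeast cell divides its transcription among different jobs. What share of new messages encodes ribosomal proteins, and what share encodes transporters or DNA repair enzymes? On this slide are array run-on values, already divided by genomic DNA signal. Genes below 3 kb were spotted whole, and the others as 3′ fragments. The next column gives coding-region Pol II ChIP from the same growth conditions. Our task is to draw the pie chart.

Add up those values now, and you will probably give ribosomal proteins too large a slice. Their ORFs are short, and run-on signal slides downward with length much more than polymerase occupancy does. You might spot the break at 3 kb, shift the long genes into line, and feel finished. But a 500-base gene would keep its unearned advantage over a 2,500-base gene.

ChIP involves no run-on labeling, so we let it say how much of the slide to believe. Put both assays on one scale by taking log2 and then z-scores across their common genes. Now draw four lowess curves against length, one per assay for each probe type, with a span near 20%. At each gene's length, read off run-on curve minus ChIP curve, and subtract that from its run-on z-score. Multiply by the original run-on log2 standard deviation, restore the mean, and undo the logarithm. Now sum your categories.

We are trusting ChIP's trend and assuming uniform elongation speed, with evidence from just one platform. So draw both pies and see which conclusions depend on the correction.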